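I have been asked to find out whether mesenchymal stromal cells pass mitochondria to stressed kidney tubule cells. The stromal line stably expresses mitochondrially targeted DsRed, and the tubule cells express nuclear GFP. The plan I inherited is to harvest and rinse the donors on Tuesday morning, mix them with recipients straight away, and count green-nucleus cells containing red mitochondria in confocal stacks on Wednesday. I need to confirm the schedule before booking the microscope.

Is mixing straight away a problem? It would be with MitoTracker-stained donors, which keep releasing dye after rinsing and can stain the recipients' own mitochondria. Those donors need about a day in dye-free medium first. My red signal, however, comes from a protein that the donors make and import into their mitochondria. There is no loaded dye to leak, so an extra day would accomplish nothing. I will harvest and mix on Tuesday as planned, book Wednesday, and score discrete red mitochondria lying inside the tubule cells.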